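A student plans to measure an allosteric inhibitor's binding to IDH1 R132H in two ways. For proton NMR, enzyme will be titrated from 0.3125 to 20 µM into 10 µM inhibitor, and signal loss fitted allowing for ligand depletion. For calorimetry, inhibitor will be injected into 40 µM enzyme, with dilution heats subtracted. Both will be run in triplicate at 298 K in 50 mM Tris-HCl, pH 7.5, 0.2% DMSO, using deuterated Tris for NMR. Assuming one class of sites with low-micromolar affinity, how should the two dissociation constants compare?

Tris has a large ionisation enthalpy, so any protons taken up or released on binding will contribute to the calorimetric heat. This changes the apparent binding enthalpy, but it scales the heats without shifting the saturation curve from which Kd is obtained. Deuterating the buffer has a negligible effect on affinity, and temperature, pH and DMSO are matched.

The concentrations also suit both methods. For a Kd of 1–5 µM, 40 µM enzyme gives a calorimetric c value of roughly 8–40, and the NMR fit accounts for ligand depletion. The two dissociation constants should therefore agree within experimental uncertainty, with both in the low-micromolar range and probably within about twofold of each other.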